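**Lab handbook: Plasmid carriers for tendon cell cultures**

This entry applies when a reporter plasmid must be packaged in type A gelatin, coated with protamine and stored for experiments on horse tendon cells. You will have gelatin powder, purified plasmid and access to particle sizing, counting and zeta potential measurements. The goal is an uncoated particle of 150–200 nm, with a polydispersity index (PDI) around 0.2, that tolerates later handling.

The usual shortcut is to add plasmid to freshly dissolved, hot gelatin, but this produces uneven particles that can be more than double the size. Step 2 is therefore the one to protect when you are short of time.

1. **Dissolve the gelatin at 55 °C.** Use purified water at about pH 6. Opposite charges drive assembly, so no salt is needed.

2. **Bring the gelatin and a 100 µg/mL plasmid stock to 37 °C in separate tubes.** Cooler gelatin forms smaller, more uniform complexes. Helical structure, which disappears above roughly 40 °C, is a possible reason. Avoiding 55 °C matters much more than choosing between 37 °C and room temperature.

3. **Prepare gelatin dilutions of 2–10 mg/mL, still at 37 °C.** Each concentration is the intended mass ratio times the DNA concentration, so these span 20:1 to 100:1.

4. **Pipette plasmid into an equal volume of each dilution.** Vortex at top speed for one minute to distribute it evenly.

5. **Record diameter, PDI and zeta potential.** Pick a ratio that meets the goal and lies just to one side of neutrality. Never assume that an untested intermediate ratio will work, because nearly uncharged complexes form micron-sized aggregates.

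6. **Before coating, hold the particles at 55 °C for 30 minutes and then at 0 °C for 5 minutes, four times in all.** At this stage the treatment probably gels the complexes, and it spares the DNA from chemical crosslinkers. Once coated, treated particles may hold their size for weeks at 4 °C, whereas untreated ones can grow within days.

7. **Verify stability.** Count treated and untreated samples by nanoparticle tracking before and after four hours in medium at 37 °C. Treatment should reduce losses, but they will remain substantial.

The evidence covers few materials and conditions. Rescreen temperature and ratio whenever the gelatin or buffer changes, and check transfection in tendon cells with and without step 6.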